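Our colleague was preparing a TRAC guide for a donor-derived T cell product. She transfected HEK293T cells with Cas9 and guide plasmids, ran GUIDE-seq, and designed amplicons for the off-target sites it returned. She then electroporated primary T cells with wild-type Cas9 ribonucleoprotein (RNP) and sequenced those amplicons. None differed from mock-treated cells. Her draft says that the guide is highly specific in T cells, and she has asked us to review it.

The data support only the statement that these particular sites lacked detectable indels. Plasmid expression usually causes more off-target editing than RNP, but the cell-line list need not include the sites most vulnerable in T cells. Tag capture can miss rare breaks, and sites can rank differently between systems. Every hit can be negative while an unlisted site is edited.

She should run a genome-wide homology search, for example with COSMID, allowing up to three mismatches in the 19 PAM-proximal bases. She should add all predicted sites to her hits, including any that were negative in HEK293T cells. That whole panel needs deep sequencing in T cells edited with the intended nuclease, dose and delivery, alongside donor-matched controls. Weak signals need confirmation in other donors. If a site is edited, she can try high-fidelity Cas9, resequence, and check knockout efficiency and viability.

The revised report should give the nomination methods, sites tested per nuclease and detection limit. How often such misses occur is poorly known, so the wider panel is her check for this guide.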